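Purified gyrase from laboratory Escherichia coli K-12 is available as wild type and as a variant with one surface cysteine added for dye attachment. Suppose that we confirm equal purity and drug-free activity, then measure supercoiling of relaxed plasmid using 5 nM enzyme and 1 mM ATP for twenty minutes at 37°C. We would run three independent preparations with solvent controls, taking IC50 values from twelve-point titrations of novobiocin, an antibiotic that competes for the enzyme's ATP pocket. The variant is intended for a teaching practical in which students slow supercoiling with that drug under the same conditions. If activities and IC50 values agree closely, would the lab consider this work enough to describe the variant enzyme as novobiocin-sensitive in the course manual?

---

The claim is a modest one, that novobiocin slows this variant under the conditions students will use, and the assay measures exactly that. What could shift during the twenty minutes? Gyrase consumes ATP, and because novobiocin competes with ATP, a falling concentration would make the drug look stronger. At a generous few ATP molecules per enzyme per second, 5 nM enzyme uses roughly 20 µM in 1,200 seconds. That is about two percent of the supply, too little for depletion or accumulated ADP to change the conclusion.

The relaxed plasmid is also being used up. If the drug-free reaction finishes early, partial inhibition could be hidden and the apparent IC50 would rise. But the two enzymes have matched activity and the same incubation, so they would share that shift, and a titration that yields an IC50 has visibly shown inhibition. Similarly, novobiocin binds tightly enough that the enzyme could take up an appreciable share of the drug at the lowest doses. This would matter for extracting a binding constant, but the manual needs no such constant, and a substantially resistant variant would still require more drug.

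The added cysteine could oxidise and link subunits, or subtly disturb the ATP pocket. If either mattered functionally, I would expect altered drug-free activity or a displaced inhibition curve, and both are being examined across three independent preparations. Solvent controls cover inhibition by the vehicle. Nor does the description reach beyond purified protein, so drug uptake and efflux in living bacteria have no bearing on it.

Yes, I am confident that closely agreeing activities and IC50 values would be enough. The lab can go ahead as planned and describe the variant as novobiocin-sensitive in the course manual.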